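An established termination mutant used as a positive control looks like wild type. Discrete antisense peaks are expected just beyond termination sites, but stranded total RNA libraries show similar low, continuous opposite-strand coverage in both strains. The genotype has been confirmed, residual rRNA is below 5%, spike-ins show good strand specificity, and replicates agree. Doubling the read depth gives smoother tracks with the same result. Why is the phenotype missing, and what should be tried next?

Most likely the libraries sample the wrong RNA fraction, which extra depth cannot fix. Check which assay originally defined the phenotype, then work through these possibilities:

1. Background hides the peaks. In bloodstream-form T. brucei lacking base J, peaks appear with poly(A) selection but barely with rRNA depletion, probably because depletion retains far more baseline antisense. Make stranded poly(A) libraries from the same RNA and compare mutant with wild type within each preparation. This may not hold in other organisms.
2. The products are too short and are lost during preparation. Extract with TRIzol or a kit that retains RNA below 200 nt, and make small RNA libraries, aiming for 10 to 20 million reads each. Include an RppH-treated aliquot, since caps and triphosphates block 5′ ligation. Plot each strand by read length.
3. The products are rapidly degraded. If the original work used nascent RNA or an exosome-deficient background, match that, or try TT-seq or PRO-seq.
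4. The analysis hides them. Retain multimapping reads, confirm the site coordinates, and inspect unsmoothed coverage at published loci.
5. The defect is not being expressed. Check the growth or depletion conditions, and return to an early stock in case suppressors have arisen.

The quickest bench test for short products is a small RNA northern at one or two strong sites, using 10 to 20 µg RNA on a 15% urea gel. Alongside it, measure readthrough by strand-specific RT-qPCR on both total and poly(A)-selected RNA, normalizing downstream signal to the gene body. A mutant-enriched short band or an increase confined to poly(A) RNA implicates library preparation, whereas readthrough in total RNA supports the defect and favours nascent sequencing. If none appears, revisit the strain and conditions.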